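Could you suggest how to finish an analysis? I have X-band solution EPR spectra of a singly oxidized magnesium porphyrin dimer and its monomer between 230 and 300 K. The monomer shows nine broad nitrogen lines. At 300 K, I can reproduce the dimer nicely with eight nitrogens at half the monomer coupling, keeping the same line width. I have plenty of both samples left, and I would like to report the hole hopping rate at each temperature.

That fit establishes neither fast exchange nor negligible protons. Hopping narrows unresolved proton structure while its finite rate adds broadening, and these can cancel. Nitrogen-only exchange simulations may therefore fail or overestimate rates.

Measure the hidden couplings by frozen-solution ¹H ENDOR, checking that monomer and dimer match. Exchange the largest isotropic proton couplings alongside nitrogen. At each temperature, refit the monomer's residual width with this model at negligible exchange, so protons count only once. Fix that width and fit only the dimer's rate. The evidence comes from one dimer, so compare fits with and without protons.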